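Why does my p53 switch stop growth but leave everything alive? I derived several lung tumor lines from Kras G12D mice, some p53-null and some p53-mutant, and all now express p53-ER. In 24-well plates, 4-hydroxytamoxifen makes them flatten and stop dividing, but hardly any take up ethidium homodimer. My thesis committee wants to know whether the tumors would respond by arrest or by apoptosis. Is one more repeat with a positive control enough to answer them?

**Best answer:** Imaging cells on plastic is the standard choice, but it can miss p53-driven killing completely. Lines like yours can show only arrest as monolayers while showing arrest plus apoptosis in Matrigel, as tumors do. A positive control such as staurosporine won't help, since it can kill whether or not the culture supports death through p53.

Build the repeat around embedded colonies, and give monolayers the same treatments.

1. Mix cold Matrigel and medium 3:2, with roughly 5,000 cells for each well of a chambered coverslip. Let it solidify at 37°C and top with medium. Seed fewer if untreated colonies merge.
2. Wait two days, then begin daily changes of 100 nM 4-hydroxytamoxifen or vehicle. Include fusion-free cells in each format to rule out toxicity from the drug.
3. Three days into treatment, put calcein AM and ethidium homodimer directly on the gels, since harvesting risks losing dead cells. Image at several depths and divide dead cells by live plus dead cells.
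4. Fix a second set with 2% paraformaldehyde followed by 1% glutaraldehyde, one hour apiece. The latter holds the gel together but fluoresces, so quench it and inspect the background. After permeabilizing and blocking, incubate overnight with cleaved caspase-3 antibody, trying 1:200 first.
5. Give a third set a BrdU pulse for arrest. To read it by flow, use cell recovery solution for 45 minutes at 4°C, followed by trypsin.

You have apoptosis if dead fraction and caspase signal both climb above the matching format's vehicle. Make sure the dying cells aren't all in the cores of big colonies, which can die unprompted. Show your committee both formats across your independent lines, ideally with TUNEL and Ki67 on tumors.

Don't assume the outcome. Support comes from one mouse system, the match to tumors is qualitative and mainly concerns high-grade ones, and not every lab sees the difference. Your paired cultures are how you check.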